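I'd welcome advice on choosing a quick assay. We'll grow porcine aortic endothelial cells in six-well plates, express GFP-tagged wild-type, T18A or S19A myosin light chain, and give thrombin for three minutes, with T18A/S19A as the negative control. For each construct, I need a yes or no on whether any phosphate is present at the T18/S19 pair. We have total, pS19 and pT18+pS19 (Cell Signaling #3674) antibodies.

Putting mutants in front of antibodies characterised on native protein can bring in forms that their names don't cover. Indeed, on blots #3674 detects S19A phosphorylated only at T18, probably because it mainly recognises that phosphate. This misleads anyone who takes the band as proof of two phosphates.

You, though, are asking whether there is at least one. A band from T18 alone is as true a yes as a band from both sites, so the extra recognition can't make your answer wrong.

Ordinary SDS-PAGE and immunoblotting will do. Probe parallel blots with your three antibodies, and read them at the size of the GFP fusion. Use the total blot to confirm expression, and score a construct as positive if either phospho-antibody gives a band above your negative control.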